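Cell biologists naturally assume that a dim fluorescent marker leaves endosomes undisturbed. However, probes for the lipid PI3P also tie it up, scattering the central recycling compartment even in faint cells, while cargo release looks normal. Labelling a living structure can reshape it without any obvious sickness.

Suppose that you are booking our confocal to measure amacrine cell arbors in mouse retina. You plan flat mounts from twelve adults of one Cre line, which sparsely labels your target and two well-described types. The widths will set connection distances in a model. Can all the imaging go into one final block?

Your cells, too, must live with whatever makes them visible, and that exposure is common to the entire batch. The Cre line corresponds to the lipid probe, and the arbor to the compartment. We have only grounds for suspicion in retina: a fly split-GAL4 line can apparently truncate labelled arbors, although toxicity is an unproven explanation. A similar effect would make your connection distances too short.

Please book two blocks, because bright, consistent cells from a single line cannot establish normal extent. In the first, compare the two described types with their counterparts in other lines. If both are smaller only in yours, suspect the line. In the second, image the target under an independent driver, keeping the reporter and protocol constant and matching retinal location. Accept the narrow arbor if it recurs. Otherwise use the independently confirmed width, or, lacking one, report yours as specific to that line.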